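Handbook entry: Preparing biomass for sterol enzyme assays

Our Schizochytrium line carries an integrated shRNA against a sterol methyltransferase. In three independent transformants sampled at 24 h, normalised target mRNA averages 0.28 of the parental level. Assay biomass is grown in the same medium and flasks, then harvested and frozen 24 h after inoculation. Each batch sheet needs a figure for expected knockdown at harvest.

1. Compare the culture age at measurement with the age at harvest. In Schizochytrium, shRNA silencing weakens as a culture ages, possibly because the host has no RNA-dependent RNA polymerase to amplify the signal. A first-day reading used to predict 96 h would need a provisional cut of about 20 percentage points. Here both ages are 24 h, so the reading applies directly.

2. Calculate knockdown for each transformant as K = 1 − R_shRNA/R_parent, where R is normalised transcript abundance. Use the parent sampled at the same age, because the target's own expression can change with growth phase. The mean is 1 − 0.28 = 0.72.

3. Enter 72% on the sheet, together with the spread among transformants. Make no deduction, since these cells are frozen before any later loss of silencing could occur.

4. Write "target mRNA at 24 h" beside the figure. This tells the next user which culture age it describes and keeps it from being mistaken for a measurement of enzyme activity.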